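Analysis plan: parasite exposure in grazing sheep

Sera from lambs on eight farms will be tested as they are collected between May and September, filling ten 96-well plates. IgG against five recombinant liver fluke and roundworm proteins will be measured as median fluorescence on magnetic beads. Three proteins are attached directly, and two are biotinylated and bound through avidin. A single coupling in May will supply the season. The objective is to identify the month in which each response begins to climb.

All beads for the season will be frozen at −80°C in single-run portions on the day they are prepared. Refrigeration suits uncoupled beads, but attached proteins can change over weeks at 4°C, particularly biotinylated ones on avidin. An upward drift would imitate exposure, and a downward drift would conceal it. Both can occur on one plate, which rules out a common correction factor.

1. After coupling, loading and blocking, each region will be suspended in PBS (pH 7.4) containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Beads will be counted and dispensed to provide 500 per region per well, with a target of at least 30 read. Including 25% excess, each tube will hold 96 × 500 × 1.25 = 60,000.
3. Thirteen tubes per region will be frozen immediately in the dark, covering ten runs, two spares and one acceptance test. A fourteenth will stay at 4°C.
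4. At 24 hours, thawed and refrigerated beads will be tested against a triplicate dilution series of sheep serum reactive with all five proteins. Acceptance requires overlapping curves and a between-condition coefficient of variation (100 × standard deviation / mean) generally under 10%, similar to that of replicates. Proteins that fail will be coupled fresh in small lots.
5. For each run, one tube per region will be thawed, resuspended and pooled. Leftovers will be discarded because repeated freezing is untested.
6. Every plate will carry freshly thawed control serum, charted per antigen within its linear range. Shifts in either direction will be investigated before an onset month is assigned. Any replacement batch will be run beside the original.

Frozen beads will be used within six months. That limit reflects one laboratory's experience, and the evidence for freezing concerns viral antigens, so steps 4 and 6 must establish suitability for these parasite proteins.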